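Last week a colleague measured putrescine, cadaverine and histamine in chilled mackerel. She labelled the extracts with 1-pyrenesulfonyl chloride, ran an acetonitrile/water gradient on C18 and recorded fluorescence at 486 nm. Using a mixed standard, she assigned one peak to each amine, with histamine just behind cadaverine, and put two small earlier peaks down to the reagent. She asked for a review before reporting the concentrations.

Assigning one peak per amine works for putrescine and cadaverine, but it can miss much of the histamine. With this reagent, fully labelled histamine can give three widely separated peaks, all showing excimer fluorescence and the same doubly labelled mass. Her two "reagent" peaks may therefore be histamine. She should run histamine alone against a reagent blank, search the whole gradient for excimer peaks that grow with concentration, and sum their areas in standards and samples. The last can inflate cadaverine, so she should separate that pair to a resolution of at least 1.5.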